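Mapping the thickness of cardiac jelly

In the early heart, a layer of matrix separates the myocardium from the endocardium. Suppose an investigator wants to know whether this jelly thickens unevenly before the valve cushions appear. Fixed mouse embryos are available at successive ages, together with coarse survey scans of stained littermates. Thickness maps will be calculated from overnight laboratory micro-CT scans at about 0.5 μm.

A thickness map is only as reliable as its two boundaries, and here the inner boundary is one cell thick. Submicron scanning typically holds it near the source for hours, where radiant heat can blur it or make it collapse. A lining that has sagged away from the muscle may then be read as thickened jelly. Rigid mounting and a settling period leave this heating in place, and drift correction cannot reverse deformation. The essential precaution is therefore to shield the specimen.

1. Record the heart by confocal microscopy before contrast staining. Preparation can itself shrink tissue and close lumens.
2. Place the stained embryo in just-melted cocoa butter within a plastic straw roughly 4 mm across. Once solid, the butter supports it and keeps it moist.
3. Surround the straw at specimen height with a few close-fitting layers of reflective Mylar, which turns back radiant heat but barely attenuates the beam. Secure the ends outside the field of view and check clearance through 360 degrees.
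4. Allow equilibration, then compare two projections acquired at one angle several minutes apart. If motion continues, add layers or increase the source distance.
5. Acquire the heart at 0.5–0.6 μm. For whole-embryo context, use about 1.5 μm or stitch overlapping fields.
6. Begin segmentation with intensity thresholds. Crystalline though it is, cocoa butter appears homogeneous at this resolution, probably because its attenuation varies little. Treat voids or texture only where they occur. Strongly phase-sensitive imaging may behave differently.
7. Confirm that the endocardium is crisp and continuous, identify it histologically, and compare the lumen with the confocal record. Only then measure the distance between the boundaries.

The case for shielding rests on limited qualitative evidence, and the best layer count is unknown. To assess it locally, scan a spare embryo with the film before scanning it without, because heat damage may be lasting.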